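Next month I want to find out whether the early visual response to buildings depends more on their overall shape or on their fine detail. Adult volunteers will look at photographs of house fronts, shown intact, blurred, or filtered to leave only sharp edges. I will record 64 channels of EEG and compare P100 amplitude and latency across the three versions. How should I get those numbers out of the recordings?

My first instinct is to take the maximum at O1, O2 and Oz, but that assumes all three versions give a positive peak there. The edge-only pictures are high-pass images. In average-referenced adult EEG, small, central high-pass faces can give a negative peak at those very sites in the P100 window. Results differ between labs even for faces, so for houses this is a risk I need to check.

It would be easy to miss. A script returns a maximum even from a trough, perhaps just the value at the window's edge. An average of all three versions could look normal, with two positive responses hiding a negative one. Dropping Oz would still leave O1 and O2, and pooling them with lateral channels could let opposite polarities cancel.

So this is my order of work.

1. I will name PO7 and PO8 as the planned sites for all three versions.
2. Before extracting anything, I will plot each version separately at Oz, O1, O2, PO7 and PO8, continuing through the N170 range. This matters most, since I need to see a positive peak in every version wherever I measure.
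3. I will accept a clear positive peak before the N170 whether it is early or late. Labs disagree on whether the high-pass P100 leads or lags the others, and on whether it is smaller or larger.
4. I will use one window covering all three peaks, starting with 60 to 140 ms. If a peak reaches the edge, I will widen the window for every version, past 140 ms if necessary.

If the houses all give clear positive occipital peaks, the usual sites remain usable. If one version has no positive peak even laterally, I won't call its maximum a P100. If the edge-only version is negative occipitally and positive laterally, I will score everything at PO7 and PO8 alone.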